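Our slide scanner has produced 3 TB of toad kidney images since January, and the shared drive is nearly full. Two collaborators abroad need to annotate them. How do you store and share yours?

I'd put the slides on an OMERO server, ideally hosted by your institution, so your collaborators can annotate without downloading whole files. They can draw regions in a browser or connect through QuPath, and everyone works from the same images. Ask IT or your imaging facility whether one already exists and allows external accounts.

Request about 10 TB, adjusting for your scanning rate, and keep a separate backup of the original scanner files at another site. Verify the copies with checksums before clearing the shared drive. Some formats, including MRXS and VSI, have companion folders that must move with them.

If nobody can run a server, paid OMERO hosting does the same job, though check storage and download charges. If your collaborators only need a few hundred slides, it's simpler to send those once through Globus, have everyone use the same QuPath version, and exchange annotations as small GeoJSON files.

Check the scanner settings too. Scanning at 20x is usually enough for routine kidney histology and produces files about a quarter the size of 40x scans, while unnecessary z-stacks and uncompressed exports add a lot. Before moving everything, have both collaborators annotate the same five slides using agreed class names, which tests both their connections and their consistency.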